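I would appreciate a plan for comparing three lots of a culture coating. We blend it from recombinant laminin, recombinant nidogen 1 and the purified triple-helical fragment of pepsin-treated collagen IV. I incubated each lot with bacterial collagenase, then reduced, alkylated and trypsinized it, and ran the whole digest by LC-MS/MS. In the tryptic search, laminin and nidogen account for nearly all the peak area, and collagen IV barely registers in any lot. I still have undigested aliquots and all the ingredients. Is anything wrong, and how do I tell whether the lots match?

Faint collagen IV is what you should expect here. Blaming collagenase becomes a mistake when intact basement membrane is digested and analyzed whole. There, collagen IV stays among the strongest components, probably because its resistant NC1 domains provide intense tryptic peptides. Your ingredient is the purified helical fragment, so those domains were gone before you made the blend. Collagenase cuts what remains into pieces that a tryptic search largely misses, and the straightforward reading is correct.

You can proceed with a routine lot comparison.

1. Prepare replicate digests of each lot under identical conditions, together with a freshly mixed reference blend. Spin them briefly to confirm that they have dissolved.
2. Desalt them and inject equal amounts in triplicate, in random order, so that instrument drift does not resemble a lot difference.
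3. Keep your trypsin-specific search. Include the digestion enzymes and common contaminants in the database, but leave them out of the totals.
4. Calculate each ingredient's share as 100 × its peak area / the summed area of the coating proteins. Show the laminin chains separately and combined.
5. Compare the laminin-to-nidogen ratio of each lot with that of the reference. Judge any difference against the variation among replicate digests.
6. Measure collagen independently in your undigested aliquots. A hydroxyproline assay after acid hydrolysis will serve, with your collagen stock as the standard.
7. Accept a lot when both its protein ratio and its collagen content agree with the reference within limits you have set beforehand.

In the report, state that this digestion and search do not quantify the collagen ingredient. Its small peak area is no evidence that it was left out of the blend. There is no reason to hunt for NC1 peptides or to reject a run over an α1:α2 ratio calculated from trace signals.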